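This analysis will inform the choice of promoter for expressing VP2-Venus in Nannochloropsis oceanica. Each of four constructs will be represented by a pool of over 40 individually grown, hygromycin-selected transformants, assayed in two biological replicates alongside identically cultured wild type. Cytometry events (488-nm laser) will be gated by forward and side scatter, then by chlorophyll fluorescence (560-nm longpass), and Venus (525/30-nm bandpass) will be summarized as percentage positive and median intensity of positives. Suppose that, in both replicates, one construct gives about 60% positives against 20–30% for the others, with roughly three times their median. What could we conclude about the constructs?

If I imagine this ranking turning out wrong, my first suspect is chlorophyll being counted as Venus. But chlorophyll emits mainly around 680 nm, far from the 510–540 nm window, and the wild type shows whatever green background remains. To escape that control, one construct would have to make its cells much more autofluorescent, perhaps through stress. Dying algae can glow green, but the scatter and chlorophyll gates should remove most of them. I can't plausibly get 60% positives at three times the intensity that way.

What neither wild type nor repeat cultures would reveal is an unrepresentative pool. Integration site and copy number vary between transformants, and both replicates could inherit the same lucky clones. Yet one clone among more than 40 contributes roughly 2.5% of an evenly mixed pool. A gap of 30–40 percentage points needs a dozen or more extra expressing clones, or a substantial takeover, which growing them individually makes unlikely. That luck would also have to explain the brighter positives.

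I also wonder whether the threshold distorts the comparison, since a stronger promoter both brightens cells and lifts more of them above the cutoff. The two readouts are therefore related. However, discarding dim cells tends to raise the weaker constructs' medians most, so it is more likely to narrow the gap than to create it.

I would conclude that this construct gives the best VP2-Venus expression of the four under these conditions, with two to three times as many detectably expressing cells and roughly threefold higher fluorescence among them. Assuming the constructs otherwise match, its promoter is the one to take forward. The threefold figure describes accumulated reporter signal in positive cells, so I wouldn't quote it as an exact ratio of transcription rates.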